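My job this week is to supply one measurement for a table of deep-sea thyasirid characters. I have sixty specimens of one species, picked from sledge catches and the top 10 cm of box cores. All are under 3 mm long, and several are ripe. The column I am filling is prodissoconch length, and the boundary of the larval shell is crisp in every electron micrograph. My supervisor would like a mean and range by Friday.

Does it matter that these are all small animals from shallow gear? It would if I were describing full-grown size or shape, because even ripe specimens may keep growing, and larger ones can escape cores and sledges. I would then want deep, high-volume hauls.

But my column is prodissoconch length. That shell is finished early in life and stays the same however large the animal becomes, so these specimens will serve. I will measure each in a consistent orientation and report the mean, standard deviation, range and sample size.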